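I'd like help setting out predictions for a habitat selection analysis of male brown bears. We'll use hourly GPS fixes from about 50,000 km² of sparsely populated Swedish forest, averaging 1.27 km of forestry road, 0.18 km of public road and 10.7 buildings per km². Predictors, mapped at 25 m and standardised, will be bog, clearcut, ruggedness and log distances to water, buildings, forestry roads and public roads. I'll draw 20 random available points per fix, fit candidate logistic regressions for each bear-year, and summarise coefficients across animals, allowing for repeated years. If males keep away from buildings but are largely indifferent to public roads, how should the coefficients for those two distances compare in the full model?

The mean coefficient for log distance to buildings should be clearly positive, while that for public roads should be near zero. With used points coded as 1, positive means selection for places farther away, and the log scale makes that response steepest close to buildings.

Buildings tend to line public roads, so roads could look avoided in a model that omits buildings. Your full model, however, estimates each effect with the other held constant. Separation would fail only if the distances were nearly interchangeable, which is unlikely in a large forest landscape with scattered cabins and empty stretches of road. Moderate correlation will widen individual bears' uncertainty without shifting the expected pattern.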